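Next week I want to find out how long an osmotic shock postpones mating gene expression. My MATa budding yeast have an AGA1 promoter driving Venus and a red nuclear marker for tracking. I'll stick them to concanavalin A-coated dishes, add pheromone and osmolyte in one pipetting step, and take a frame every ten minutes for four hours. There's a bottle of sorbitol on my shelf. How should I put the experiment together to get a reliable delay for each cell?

The osmolyte deserves more thought than picking the nearest bottle. In 1 M sorbitol with 10 µM alpha factor, about a third of log-phase cells die inside two hours. That is only halfway through my movie, and a cell that dies before turning yellow would enter my table as a very long delay.

So I'll make up medium that gives a final 0.75 M KCl and 10 µM alpha factor in a single addition. I can expect about a fifth as much death. It's tempting to adjust the salt, but the two recipes differ in osmotic strength as well as solute, and it isn't settled why one is gentler. I'll copy the one that works.

I still need my own survival numbers. I'll prepare parallel dishes and stain with 0.01% (w/v) methylene blue before treatment, at two hours and at four hours, counting blue cells as dead. The dishes that matter most are those with both stimuli.

For the individual tracks, I'll add the stain to the filmed dish after the last frame and photograph the same positions in transmitted light. That lets me drop dead cells without consulting either fluorescent protein. I mustn't drop cells simply because Venus stays off. Osmotic stress delays induction, so those could be the very cells I'm looking for.

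My tracking marker needs a check too. Death can give spurious signal in red fluorescent protein assays, so red doesn't prove that a cell is healthy. I'll film the unlabeled parent strain, unstained, with the same mixture and exposures. Any red that appears there is an artifact.

Then I'll measure when each surviving cell crosses a fixed Venus threshold and compare with pheromone alone, listing living cells that never cross separately. I'll make the KCl stock today and do the viability counts before analyzing any tracks.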